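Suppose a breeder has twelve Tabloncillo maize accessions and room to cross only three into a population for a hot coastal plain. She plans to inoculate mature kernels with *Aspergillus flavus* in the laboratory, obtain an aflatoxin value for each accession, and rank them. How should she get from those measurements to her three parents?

She should measure toxin at both 31°C and 35°C and rank on the hotter result. The reason follows from what produces each value.

The toxin in a flask reflects both what the fungus can make and how far living kernels hold it back. A ranking at the standard 31°C carries over to heat only if the differences between kernels persist. They need not: a resistant Tabloncillo can gain toxin by tens of times at 35°C and match a susceptible landrace. The fungus is not simply more productive, since heat brings no such rise in killed kernels. Weaker defenses and easier entry are both merely possible explanations. Beyond one accession and one isolate at constant heat, the reach of this loss is unknown, so each of her twelve needs its own test.

To isolate temperature, everything else must match. She brings intact living kernels to 25% moisture, adds about 350,000 spores per gram of a local toxigenic isolate, and incubates three 10 g flasks per entry at each temperature for five days. She includes a susceptible landrace, because a highly susceptible hybrid alone could flatter a failing accession. She assays aflatoxin B1 directly, since sporulation can stay low as resistance fails.

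Two ratios of mean toxin follow:

**Rise = accession at 35°C ÷ same accession at 31°C**

**Standing = accession at 35°C ÷ check at 35°C**

A large rise with a standing approaching one marks lost resistance.

Intact kernels also hide weakness to wounding. She therefore retests finalists at 31°C, intact and with a cut over the embryo about 1 mm deep and 2 mm long, which can erase their advantage without killing them. Neither assay is a proven predictor of field performance.

Provided the check stays high, she should exclude accessions that lose resistance in heat and cross up to three of those that stay low, taking the smallest standings first.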